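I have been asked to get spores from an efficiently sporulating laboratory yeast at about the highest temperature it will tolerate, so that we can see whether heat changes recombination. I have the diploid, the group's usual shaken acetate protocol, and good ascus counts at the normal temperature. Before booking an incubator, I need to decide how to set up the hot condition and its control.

My first instinct is to reuse the flasks, but the temperature ceiling depends on the culture method. Liquid could give almost no asci where plates would sporulate most cells, and I would retreat needlessly to less heat or a short pulse.

So I'll spread YPD-grown cells, resuspended in water, on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar, and allow ten days at the target temperature. My controls go on plates too. Agar doesn't rescue every strain, so I'll pilot a flask alongside and compare tetrad yields.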